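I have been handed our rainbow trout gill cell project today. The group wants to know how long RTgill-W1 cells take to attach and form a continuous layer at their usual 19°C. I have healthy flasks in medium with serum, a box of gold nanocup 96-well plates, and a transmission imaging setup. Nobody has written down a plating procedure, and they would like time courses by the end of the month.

A nanocup reports only what lies extremely close to its gold. My curves will therefore depend on how many cells lie flat there, and trusting serum to stick them down could cost me much of the signal.

Positively charged polyethyleneimine (PEI) is my first candidate. I will use 50 µL of sterile 100 µg/mL PEI per well, blanks too, leave it two hours at 37°C, and wash twice with sterile water to clear the toxic excess. Then I will equilibrate with medium at 19°C and take my cell-free baseline.

I am tempted to plate thinly, but 10,000 cells could read as scattered specks. I will begin with 20,000 in 100 µL, photograph every 15 minutes, and subtract the mean cell-free background.

These are Caco-2 settings, and other groups have had mixed success. I need to compare bare gold, poly-L-lysine and collagen IV myself, vary cell number, and find the lowest PEI dose giving a saturated, repeatable signal with healthy cells. Trout cells may need longer than 72 hours, so I will stain to confirm coverage.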